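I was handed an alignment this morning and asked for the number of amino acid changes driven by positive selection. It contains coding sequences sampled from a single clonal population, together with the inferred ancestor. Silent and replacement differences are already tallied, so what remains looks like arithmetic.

I need replacement divergence minus silent divergence × R, with R = replacement polymorphisms/(silent polymorphisms + 1). But which polymorphisms? My habit is 15–75% derived frequency, yet clonal sweeps also fix slightly harmful mutations. Trimming the top would erase their trace and probably inflate my answer.

I'll check whether R below 15% clearly exceeds the mid-range value, and whether the mid-range estimate is positive. If so, I'll lift the ceiling to include everything unfixed. If competing beneficial clones dominate instead, the ceiling stays. Background selection could make both answers too small, so I'll present both cautiously.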